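A chemist would naturally assume that the fairest way to compare photocatalysts is in the same solvent. But the DMSO that dissolves greasy iridium complexes is oxidised by illuminated deazaflavin, hastening that catalyst's destruction. Deazaflavin thus looks poorer than it would in the watery buffer used to label proteins.

A nursery can be misled by testing every seed treatment in dishes. For stony Cordia seeds, gibberellin alone comes first there, yet outdoors it trails a combination with acid scarring and rooting hormone. Perhaps dishes hold the gibberellin against the seed, while watering carries it off.

No chemistry links these cases, but in each an apparently neutral test favours one contender. Users of our simulation service can face this as well.

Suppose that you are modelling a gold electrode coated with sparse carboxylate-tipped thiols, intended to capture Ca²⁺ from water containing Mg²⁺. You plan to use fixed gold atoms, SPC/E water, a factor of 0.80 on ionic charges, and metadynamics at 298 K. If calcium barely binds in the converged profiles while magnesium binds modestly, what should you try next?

Look at what both ions were made to share. The charge factor is your common solvent or dish, and calcium may be the contender that it handicaps. With acetate, 0.80 handles magnesium acceptably while underbinding calcium, probably because oxygen-bound calcium holds on to more charge. Magnesium gains an artificial edge of roughly 3 kJ/mol. Whether this carries over to a coated electrode is unconfirmed, but it could make you discard a useful coating.

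Before changing the surface, give each ion its own calibration. Solvents and seedbeds can be chosen to match their eventual use, whereas a charge factor needs a measured affinity as its target. Run acetate in your water model at your temperature, starting from 0.85 for Ca²⁺ and 0.80 for Mg²⁺. Scale the carboxylate equally, keep the box neutral, and adjust to match experimental standard binding free energies. Verify the fit on an acid resembling your thiol's tip, then rerun the surface. If scaling was responsible, magnesium's lead should shrink. Judge whatever remains against the acetate baseline.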